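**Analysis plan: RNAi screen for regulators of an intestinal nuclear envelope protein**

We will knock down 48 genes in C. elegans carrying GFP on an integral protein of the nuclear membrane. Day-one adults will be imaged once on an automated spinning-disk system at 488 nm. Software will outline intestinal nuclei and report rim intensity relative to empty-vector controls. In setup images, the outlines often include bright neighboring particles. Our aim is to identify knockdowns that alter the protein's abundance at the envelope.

**Preparation.** Animals will be heat-fixed, because autofluorescent granules touching the rim inflate live measurements. Subtracting a constant cannot correct such patchy light. Brief heating removes most of it and generally spares membrane-embedded reporters.

Worms rinsed in S medium will receive about 1 ml of 95°C water, followed by rapid cooling. A pilot spanning several seconds to one minute will set the shortest adequate time for all samples. Levamisole will be excluded because it can elongate nuclei during fixation.

**Acceptance criteria.** The method has little quantitative validation, so we will first image fixed and living siblings in one session at matched settings. Untagged intestines must yield (fixed − background)/(live − background) far below one. Tagged rims clear of granules must retain both continuity and intensity. Hits will undergo the same comparison.

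**Exclusions.** We will not segment using a nucleoplasmic marker, since these survive heating poorly, like cytosolic, mitochondrial and peripheral membrane markers. Lumen morphology, which heat alters, will be scored only in living worms.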